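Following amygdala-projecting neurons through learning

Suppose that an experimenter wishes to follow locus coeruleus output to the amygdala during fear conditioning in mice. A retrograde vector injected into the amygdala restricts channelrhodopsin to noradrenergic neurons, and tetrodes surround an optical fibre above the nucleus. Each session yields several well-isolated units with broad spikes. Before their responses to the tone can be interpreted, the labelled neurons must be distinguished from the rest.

The appropriate criterion is a rate increase under sustained light. After each session, apply ten to twenty 1 s pulses of about 20 mW at intervals of 15–20 s. A unit is tagged if its counts reliably exceed those in the preceding second (paired permutation test, p < 0.01) and its waveform is preserved. Failure to follow short pulses never overturns this label.

The reason lies in membrane charging:

latency = −τ ln(1 − ΔV/(IR)).

For a time constant τ of 36 ms, resistance R of 220 MΩ and distance to threshold ΔV of 10 mV, a photocurrent I of 300 pA triggers a spike in 6 ms, whereas 60 pA needs 50 ms. Conventional latency limits therefore select for strong expression, excluding perhaps a third to a half of excited cells. They offer little protection in return, since activating noradrenergic neurons apparently inhibits untransduced cells nearby.

This reasoning rests on limited rat data, and findings elsewhere are mixed. Validate each new preparation with dopamine β-hydroxylase staining, opsin-free animals and, where individual identities matter, collision testing.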